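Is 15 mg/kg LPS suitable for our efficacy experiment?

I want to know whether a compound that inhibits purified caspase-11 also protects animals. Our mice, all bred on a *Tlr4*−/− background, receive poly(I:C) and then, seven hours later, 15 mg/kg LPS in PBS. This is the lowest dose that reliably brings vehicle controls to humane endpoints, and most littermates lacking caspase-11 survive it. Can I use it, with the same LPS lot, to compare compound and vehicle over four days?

Picking a dose that kills controls and spares most caspase-11 knockouts is customary, but it can mislead when death still needs TLR4 after priming. A TLR4 blocker then looks like a caspase-11 inhibitor, and the challenge has to rise until mice without TLR4 succumb too.

Your animals already lack TLR4, and the controls reliably reach endpoints anyway. The compound cannot rescue them by blocking a receptor they do not have, so more LPS would gain you nothing. Go ahead at 15 mg/kg, randomize treatment, and compare the survival curves as planned.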